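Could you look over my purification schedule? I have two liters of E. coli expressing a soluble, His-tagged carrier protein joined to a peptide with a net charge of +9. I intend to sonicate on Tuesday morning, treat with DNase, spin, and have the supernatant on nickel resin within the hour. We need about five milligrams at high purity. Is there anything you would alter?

Allow an extra day. With that positive peptide, much of your protein may pass straight through the resin, even after DNase. A hidden tag is one unproven explanation.

After sonication, and before spinning, add one part 2% sarkosyl to nine parts lysate. Rock it at room temperature for 15–18 hours. Clarify and load on Wednesday, put 0.2% sarkosyl in the imidazole eluent, and dialyze afterward. This mild treatment can markedly improve binding while preserving folding. Evidence is limited, so run some lysate your way and compare unbound target by Western blot.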